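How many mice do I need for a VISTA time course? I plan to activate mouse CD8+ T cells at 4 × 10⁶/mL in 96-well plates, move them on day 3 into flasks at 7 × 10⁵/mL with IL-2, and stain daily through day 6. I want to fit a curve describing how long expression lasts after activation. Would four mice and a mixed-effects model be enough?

Before counting mice, look at what else changes along your time axis. Every culture undergoes the same handling change at the same age. Any response to that handling will appear to be an effect of time, and no model can separate two things that always coincide. More replicates just make the wrong curve more convincing.

Your day 3 transfer dilutes the cells almost sixfold. Expect VISTA to drop by day 4, reproducibly enough to suggest that activation produces only a brief pulse of expression. The fitted duration would mostly reflect the day you chose to split.

Activated mouse CD8+ cells lose surface VISTA within 24 hours when reseeded under roughly 3 × 10⁶/mL, but hold it for at least 72 hours if kept dense. The reason hasn't been identified.

Keep the main series in 96-well plates, reseeding at no less than 3 × 10⁶ live cells/mL, or 6 × 10⁵ per 200 µL well. Crowded blasts use up medium quickly, so make partial changes at constant volume and record viability. If you also want to describe the flask condition, divide each mouse's cells into dense and dilute arms on day 3, and model density, time and their interaction. Then use the between-mouse variation in a dense pilot to choose your sample size.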